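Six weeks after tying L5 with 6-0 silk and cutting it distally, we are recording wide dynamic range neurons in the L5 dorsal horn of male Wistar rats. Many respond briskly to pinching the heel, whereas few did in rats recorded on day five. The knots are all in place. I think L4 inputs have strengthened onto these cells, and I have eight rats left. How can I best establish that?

Use those rats to see whether the heel responses survive a fresh L5 transection. Axons can leave the nerve above a perfectly sound knot and rejoin the sciatic nerve. At an upper rate of 4 mm/day, a heel 92 mm away could be reached in about 23 days, so your neurons may have regained L5 input.

Expose the ligature and search underneath it with a dissecting microscope, as the bypass starts out translucent and is easy to overlook. Measure a neuron's pinch response. Then free the stump, cut it and every new strand at the original lesion, and repeat the pinch, holding the same cell if possible.

Afterward, verify that sciatic stimulation no longer activates L5. Use centrally cut dorsal root filaments of 30–50 µm and cover most of the root. This destroys the root, so it comes last.

Surviving responses are spared input that you can compare with day five. Lost responses are harder to interpret, because the cut also removes spontaneous L5 firing that may have kept the cells excitable.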